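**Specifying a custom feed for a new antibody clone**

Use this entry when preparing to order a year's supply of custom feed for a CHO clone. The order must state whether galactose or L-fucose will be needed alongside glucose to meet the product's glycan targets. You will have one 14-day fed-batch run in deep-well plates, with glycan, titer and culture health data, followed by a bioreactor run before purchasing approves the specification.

1. Test each sugar as a partial substitute for glucose, beside the usual bolus and glucose-only controls, in replicate. Either sugar can seem useless over full glucose yet work by substitution, so boluses alone could produce the wrong order.
2. From day 4 or day 7, exchange 83.3% of each glucose dose for galactose, or 66.6% for fucose, recording whether by mass or moles. Include successive halvings, because less may suffice.
3. Follow viability, osmolality and residual glucose, since the cells receive less glucose. Try a smaller share if it runs out.

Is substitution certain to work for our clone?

No. Results differ between labs, and its advantage over boluses is unexplained and rests on one line. Your comparison is the check.

4. Subtract high-mannose from total afucosylated glycans before normalizing, because fucose lowers high-mannose forms too.
5. Compare titers, because high fucose reduces yield.
6. Confirm hits in the bioreactor, because the shift may differ there.
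7. Order for bolus dosing if it works. Otherwise, order for the lowest useful share with acceptable titer, and omit any sugar that fails both ways.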